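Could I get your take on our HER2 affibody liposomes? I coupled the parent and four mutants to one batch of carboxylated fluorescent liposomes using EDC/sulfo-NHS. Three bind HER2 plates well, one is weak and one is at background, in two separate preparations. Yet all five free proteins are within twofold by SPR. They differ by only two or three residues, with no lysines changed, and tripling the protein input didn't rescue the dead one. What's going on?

Given your SPR results, this is most likely a coupling artifact. Keeping the same lysines doesn't make EDC/sulfo-NHS coupling equivalent. Other substitutions probably change which lysines react or how the protein approaches the negatively charged membrane, so less couples or its binding face is hidden. Adding more protein may fix neither.

In something as small as an affibody, two or three substitutions can shift the pI considerably. Calculate the five pIs and see whether those two are the most acidic, though similar values won't rule out local effects. The mutations could also make the fold less tolerant of attachment.

Check the stocks too. Residual Tris, glycine or imidazole interferes with coupling without showing up in SPR, and tripling the protein also triples the contaminant. Desalting all five into the same buffer fixes that.

To compare the variants, attach all five through one defined site. The standard affibody scaffold has no cysteines, so add a unique C-terminal cysteine and use liposomes containing 1 to 2 mol% maleimide-PEG-DSPE. Reduce and desalt the protein, couple immediately at pH 6.5 to 7, and quench with cysteine. Alternatively, biotinylate a C-terminal Avi-tag with BirA, remove free biotin and load onto one batch of neutravidin liposomes. Compare at matched density before discarding either mutant. Restored binding would confirm the artifact.

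Meanwhile, measuring protein per lipid is the quickest way to distinguish missing protein from inactive protein. Remove free affibody by size exclusion, match samples by liposome fluorescence, and run a tricine gel against known amounts of affibody. Include a mock coupling without EDC to reveal adsorption. I'd avoid a plain BCA assay because lipids interfere.

If loading is low and you only need a working conjugate, activate in MES at pH 6 for 15 minutes, desalt quickly, and compare two-hour couplings in low-salt buffers at pH 5, 6 and 7.4, with the parent alongside. About 0.5 to 1 unit below the pI is a good target, though amines react slowly at low pH. Check by DLS afterward for aggregation. Orientation may still differ at equal loading, so I wouldn't rank the variants this way.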